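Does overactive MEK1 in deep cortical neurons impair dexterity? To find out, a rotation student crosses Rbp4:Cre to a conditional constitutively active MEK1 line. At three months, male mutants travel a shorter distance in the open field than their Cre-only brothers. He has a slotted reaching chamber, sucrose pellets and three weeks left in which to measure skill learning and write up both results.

**1. What would most people try first, and why is it unsuitable?**

They would ration chow while maintaining at least 90% of initial weight. Yet this driver also turns on MEK1 in liver, enlarging it, and such mice can fall ill and die on that regimen. The cause of death is unresolved, and extra liver mass may make weighing falsely reassuring.

**2. How should he get the mice to reach?**

After checking liver size and recombination in a few animals, he should supply home-cage pellets for at least seven days, then habituate and shape for two days each. Both genotypes lose chow for only 2-4 hours, starting with 2, before one daily 5-minute session. He scores successes over attempts in mice that reached at least 20 times during shaping. He checks condition daily, halting fasts and contacting a veterinarian if any mouse sickens.

**3. What can he conclude from the shorter distance?**

He can conclude only that spontaneous activity is lower. Liver pathology might explain it, and Cre-only brothers cannot rule that out. Rotarod testing and a second driver help, but implicating layer V requires manipulating the brain alone.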